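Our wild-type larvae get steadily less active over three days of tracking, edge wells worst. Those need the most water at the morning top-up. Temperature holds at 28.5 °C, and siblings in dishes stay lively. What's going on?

Evaporation is the best bet, since the wells losing most water have the slowest fish. As the volume falls, salts and waste concentrate and the larvae have less room. Each top-up then dilutes the salts abruptly, and these swings may contribute. In order of likelihood, I would address these:

1. Wells are drying between top-ups, so seal the plate. Fill square 650 µl wells to the rim, dry the rims, press on optical qPCR film and leave it throughout. Larvae tolerate this from 4 to 7 dpf, but pilot anything older. Set thresholds with the film on, and load spares so you can exclude wells with bubbles, which confuse tracking. If you need access, humidify the chamber, fit a lid that doesn't fog and top up morning and evening.
2. Salt is accumulating, if you top up with medium. In open plates, use prewarmed deionised water.
3. Low water is distorting detection. Compare video with the trace in an edge well.
4. Waste buildup or hunger is adding a plate-wide decline. Finish by 7 dpf if the larvae are unfed, and in open plates exchange half the medium daily.

For a quick check, look at activity around each top-up, ignoring the first half hour of disturbance. An immediate, lasting step up suggests depth or detection, while recovery over hours suggests water quality. Higher conductivity in pooled edge-well medium than in centre wells would confirm concentration. How much sealing helps is uncertain, so compare siblings in sealed and open plates.

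If the edge effect persists, check the seal, then fill the outer wells with water only, or move to 48-well plates. Spread experimental groups evenly across positions either way, and expect some mild slowing with age even in a good run.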